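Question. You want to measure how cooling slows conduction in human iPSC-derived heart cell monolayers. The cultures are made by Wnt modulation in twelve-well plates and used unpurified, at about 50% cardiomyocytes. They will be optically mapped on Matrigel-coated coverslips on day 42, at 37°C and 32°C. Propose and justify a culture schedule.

Model answer. The plan fixes the age at testing but leaves open the age at an earlier upheaval, the move to coverslips. Living preparations can retain the effects of their past under identical test conditions. Primate retinal cells, for instance, can respond more strongly to flashes in darkness after seeing background light, probably because it weakens a suppression in the circuit.

Here the relevant past is time in the original well. For unknown reasons, unpurified cardiomyocytes dissociated after about day 20 tend to reassemble as poorly connected clusters, whose broken waves could be blamed on cooling.

Age at dissociation therefore needs its own limit. I would replate on day 15, within a window of days 12–18, once beating is coordinated. The cells would spend the remaining 27 days on their coverslips, well over the 10 needed before mapping.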